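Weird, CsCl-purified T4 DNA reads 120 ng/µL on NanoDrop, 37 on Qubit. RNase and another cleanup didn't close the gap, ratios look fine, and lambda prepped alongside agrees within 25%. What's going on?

The Qubit is most likely under-reading. T4 DNA carries glucosylated hydroxymethylcytosine in place of cytosine, which can reduce dye fluorescence relative to the unmodified standard. That fits lambda agreeing and cleanup changing nothing.

Less likely, the DNA is partly denatured, if it was heated or stored in water. To distinguish them, digest an aliquot with nuclease while following A260. Duplex DNA should rise by roughly 40% or more, and denatured DNA much less. If it is denatured, prepare it again in TE without high heat.

Otherwise, work from the NanoDrop's 120 ng/µL as an approximate value, and use this stock as your standard for future T4 dye assays. If you need an independent figure, use ddPCR.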